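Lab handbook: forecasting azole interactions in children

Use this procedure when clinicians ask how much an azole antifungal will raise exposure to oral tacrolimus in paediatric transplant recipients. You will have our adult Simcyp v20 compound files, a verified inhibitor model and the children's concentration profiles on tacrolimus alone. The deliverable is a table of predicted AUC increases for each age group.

Establish the baseline gut contribution first, because it determines how much intestinal metabolism the azole can block.

1. Record the intestinal CYP3A4 settings after choosing a liver profile. Simply switching profiles alters both organs, since v20 gives Salem a maturing gut and Upreti no gut ontogeny.
2. Build six baseline runs by combining each liver profile with maturing, flat and Upreti intestinal curves. Enter these yourself, copying the hepatic Upreti parameters for the third. This step matters most because it separates the organs' effects.
3. Leave CYP3A5 ontogeny constant, and export abundances, clearance and Fg, the fraction escaping gut metabolism, by age. This catches entry mistakes, as extra enzyme should always lower AUC.
4. Score AUC, Cmax and trough using 10^mean(|log10(predicted/observed)|), accepting up to 2. Regress predicted/observed on age and favour a flat slope, since each age group needs a reliable forecast.
5. Check Upreti in both organs as strictly as the rest, because evidence for it is sparse and conflicting.
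6. Add the inhibitor to every adequate combination and report the range, because similar baseline fits can conceal different gut contributions.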